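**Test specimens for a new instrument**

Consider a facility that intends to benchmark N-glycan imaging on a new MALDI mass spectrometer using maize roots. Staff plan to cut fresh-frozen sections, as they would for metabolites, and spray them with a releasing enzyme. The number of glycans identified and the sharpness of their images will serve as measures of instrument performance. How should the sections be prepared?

A benchmark measures the specimen as well as the spectrometer. With soybean nodules, preparation alone separates dozens of identifiable N-glycans in formalin-fixed, paraffin-embedded tissue from none in fresh-frozen tissue. Should maize roots behave similarly, cryosections would make a sound instrument appear faulty.

Begin by fixing roots in 10% formalin for 24 hours. Rinse, dehydrate, clear and embed at 60°C, then mount 7 µm sections on conductive slides. Dewax, rehydrate and steam for 30 minutes in citraconic buffer near pH 3. Transfer directly to a desiccator, leaving out the customary water exchange. Spray PNGase H+ Dj (105 U/mL, 25 µL/min, 15 passes), incubate humid at 37°C for two hours, and apply matrix. Direct drying with this enzyme supplies more compositions than the conventional PNGase F method.

The contrast between preparations is not consistent across laboratories, so first compare glycan numbers and distributions in matched frozen and embedded maize sections, using a single enzyme batch and preferably an established instrument. Adopt the paraffin blocks as the benchmark material unless the cryosections prove their equal.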